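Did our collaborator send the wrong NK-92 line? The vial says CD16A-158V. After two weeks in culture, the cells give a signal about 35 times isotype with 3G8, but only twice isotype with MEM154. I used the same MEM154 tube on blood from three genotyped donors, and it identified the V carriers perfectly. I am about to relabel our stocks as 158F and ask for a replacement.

Don't relabel them, because genuine 158V NK-92 cells can look exactly like this. Transfectants can be clearly 3G8-positive yet stain weakly with MEM154, probably because they carry far less receptor than primary NK cells. Your donors show that the antibody works on those brighter cells, which doesn't establish that it can detect V on yours. Request the verified construct sequence or, better, sequence the line's cDNA across residues 48 and 158, including parental NK-92 and a no-reverse-transcriptase control. Until then, report "CD16A-positive by 3G8; residue 158 undetermined."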